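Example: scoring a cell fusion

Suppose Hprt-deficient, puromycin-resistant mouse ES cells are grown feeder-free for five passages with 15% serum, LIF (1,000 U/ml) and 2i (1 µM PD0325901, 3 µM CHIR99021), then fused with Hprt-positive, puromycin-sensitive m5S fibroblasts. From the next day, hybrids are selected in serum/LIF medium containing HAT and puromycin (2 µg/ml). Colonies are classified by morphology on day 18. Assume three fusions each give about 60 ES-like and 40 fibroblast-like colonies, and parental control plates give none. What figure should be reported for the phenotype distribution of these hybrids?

Following the cells from the start, the ES partner enters fusion in a state shaped by 2i. Could that determine the outcome? It might shift the proportions, but 2i with LIF maintains pluripotency, all three fusions share that history, and the inhibitors are absent during selection. Both phenotypes also appear in quantity. An effect of pretreatment would matter when comparing culture regimes, but would not make this count wrong for the stated conditions.

At selection, unfused ES cells and ES–ES fusions die in HAT, while fibroblasts and their self-fusions die in puromycin. The empty parental plates support this. Neighbouring cells can temporarily rescue Hprt-deficient cells through gap junctions, but that is unlikely to sustain dozens of false colonies for 18 days once puromycin has removed the fibroblasts.

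Between selection and counting, some fusion products never divide, and others die or change appearance. Could one class be left behind? That would be serious if the fibroblast partner senesced, since fibroblast-like hybrids might then never form colonies. However, m5S is an immortal line, and you recover about 40 such colonies per fusion. Unequal survival remains possible, so the denominator should be colonies, but nothing suggests a large hidden class.

Report about 60% ES-like and 40% fibroblast-like among HAT- and puromycin-resistant hybrid colonies at day 18, or approximately 180 and 120 of 300 colonies across three fusions. Give the individual fusion values and the culture conditions, and describe the classification as morphological.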